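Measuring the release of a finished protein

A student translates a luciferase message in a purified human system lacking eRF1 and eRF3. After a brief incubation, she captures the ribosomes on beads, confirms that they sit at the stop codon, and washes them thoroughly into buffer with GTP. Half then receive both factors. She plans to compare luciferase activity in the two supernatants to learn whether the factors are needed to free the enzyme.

Her comparison is sound. Activity can conceal dependence during hours of ongoing translation, when mismatched aminoacyl-tRNAs apparently decode the stop and produce longer, active enzyme. Washing has removed the free tRNAs and elongation factors, so these ribosomes cannot continue. She should sample both supernatants at matched times, subtract the starting signal, and read the extra activity with factors as factor-dependent release. Reports of readthrough in complete mixtures vary, so anyone using an unwashed reaction should check a blot for larger products that survive RNase A.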